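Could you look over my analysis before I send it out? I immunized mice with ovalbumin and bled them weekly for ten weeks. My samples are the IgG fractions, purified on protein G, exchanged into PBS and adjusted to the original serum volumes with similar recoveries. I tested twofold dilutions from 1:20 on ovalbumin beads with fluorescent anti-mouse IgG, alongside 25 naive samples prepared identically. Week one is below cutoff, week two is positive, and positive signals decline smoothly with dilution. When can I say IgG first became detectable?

A hasty review would dismiss your week-one negative as complement interference and have you heat everything, spending sample and risking IgG aggregation for no benefit.

That concern belongs to fresh or promptly frozen serum, where complement can obstruct the secondary antibody and lower signals severalfold. Weak responses then vanish while strong ones stay positive. The remedy there is 56°C for 30 minutes and testing at low dilution against heated negatives. Its benefit varies between laboratories, so check paired aliquots if you ever switch to whole serum.

Your samples, however, are protein G fractions in PBS. Purification has removed the working complement system, so proceed as usual.

1. Set the cutoff at each dilution to the mean plus three standard deviations of your naive fractions.
2. Confirm that antigen-free beads stay near background.
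3. Use one dilution that separates positives well for every week.

If those controls hold, report that IgG was first detected at week two and was not detected at week one under these conditions.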